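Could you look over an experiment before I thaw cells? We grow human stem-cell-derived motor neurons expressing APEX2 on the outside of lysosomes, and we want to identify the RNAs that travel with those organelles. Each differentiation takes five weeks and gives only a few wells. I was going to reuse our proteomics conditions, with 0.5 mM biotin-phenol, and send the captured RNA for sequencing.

The change that matters most is moving to 5 mM biotin-aniline. Your proteomics dose gives up RNA you cannot easily replace. More of either probe increases recovery, but concentrated biotin-phenol loses spatial specificity, while biotin-aniline appears to retain it.

That experience comes from HEK293T cells, so spend a few neuronal wells comparing 0.5 and 5 mM biotin-aniline. Check survival with probe alone, which I expect to be good. The complete reaction is toxic.

Incubate at 37°C for 30 minutes and expose to 1 mM peroxide for just 10 seconds. Wash three times in quencher containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Isolate RNA right away, remove DNA with DNase and enrich on streptavidin.

Use RT-qPCR to find the fraction of input recovered for an expected passenger RNA and for a nuclear transcript such as NEAT1, if expressed. Stay at 5 mM if passenger recovery increases without the passenger-to-nuclear ratio falling.

For sequencing, label cytosolic APEX2 neurons the same way to account for surrounding RNA, and verify new passengers by single-molecule FISH.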